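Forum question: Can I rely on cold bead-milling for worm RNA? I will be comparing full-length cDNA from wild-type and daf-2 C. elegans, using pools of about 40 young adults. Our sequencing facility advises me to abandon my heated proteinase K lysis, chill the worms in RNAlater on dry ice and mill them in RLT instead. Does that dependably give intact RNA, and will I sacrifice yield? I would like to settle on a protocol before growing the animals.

Yes, you can rely on it for pooled C. elegans. It gives essentially intact RNA, with an RNA Quality Number (RQN) of about 10, and you will recover about as much as you would by digestion.

Heating worms in detergent and proteinase K before shearing gives an RQN of only about 5. Because the amount of RNA is similar, a concentration reading makes those preparations look fine. You would then be trying to make full-length cDNA from broken templates.

Here is what to do for each pool.

1. Put one 5 mm stainless steel bead in a 2 mL tube and cool the tube on dry ice.
2. Add the undigested worms in 30 µL of RNAlater.
3. Leave the tube on dry ice for 15 minutes, then stand it at room temperature for 2 minutes.
4. Pipette in 600 µL of RLT buffer and run it in a TissueLyser LT at 50 Hz for 4 minutes.
5. Centrifuge at 16,873 × g for 3 minutes.
6. Move the supernatant to a clean tube and mix in an equal volume of 70% ethanol.
7. Load it on an RNeasy Mini column, wash as the kit directs, and elute with 30 µL of water.

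Follow the whole procedure, because the mill alone does not protect the RNA. Digested worms give degraded RNA whether they go through a bead mill or a shredder column. The culprit may be the digestion buffer, heating in the presence of magnesium or simply the lack of RNAlater, and these steps remove all three possibilities.

Save your heated lysis for confirming the daf-2 genotype by PCR, where only DNA matters. Extract both strains by the chilled procedure, record yield and RQN, and send the facility the pools that score at least 8.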